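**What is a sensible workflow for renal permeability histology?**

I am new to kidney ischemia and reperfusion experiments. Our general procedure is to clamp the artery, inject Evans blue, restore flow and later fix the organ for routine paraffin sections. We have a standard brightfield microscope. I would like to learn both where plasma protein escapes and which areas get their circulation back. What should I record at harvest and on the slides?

**Best answer**

Collect three readouts, because the dye tells you different things in an organ and on a slide.

For overall leak, photograph the bisected kidney beside a dye-injected nonischemic control and calculate 100 × kidney weight / body weight. Leaky kidneys become heavier and blue through the parenchyma.

For the location of leak, use albumin immunohistochemistry. This matters most, because a dark blue kidney can yield thin sections with no visible dye in its tubules, making widespread leakage look absent. Count the share of tubules in each zone with albumin in the lumen or throughout the cytoplasm. Leave out blood vessels and fine reabsorption droplets. Block endogenous peroxidase and check injured tissue with no-primary and chromogen-only controls.

For returning circulation, examine a neighboring unstained section. Blue red cells arrived after injection, and uncolored ones were already there. Capillaries without blue suggest failed reflow and reveal nothing about their barrier.

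Documentation of the invisible leak is sparse, so compare all three readouts in your first animals. Albumin staining will not establish when or by which route protein escaped.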